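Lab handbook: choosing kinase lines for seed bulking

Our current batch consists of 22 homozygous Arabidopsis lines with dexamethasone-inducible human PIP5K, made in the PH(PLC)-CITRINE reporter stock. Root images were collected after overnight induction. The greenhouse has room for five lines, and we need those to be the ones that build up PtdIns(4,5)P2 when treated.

1. **Keep all 22 until their lipids are measured.** The reporter can stay cytosolic despite massive accumulation, so an image-based shortlist can lose the best lines.
2. **Prepare induced and mock samples, including the parent.** Use at least three replicates of three six-day-old seedlings to distinguish responses from scatter.
3. **Label each with 10 µCi ³²P-orthophosphate for about 20 hours.** Extraction, thin-layer chromatography and phosphorimaging then measure lipid independently of reporter binding.
4. **Normalize PtdInsP2 and PtdInsP to total labeled phospholipid.** This corrects for uptake differences. Calculate induced/mock changes for both and for their ratio.
5. **Select reproducible rises in PtdInsP2 and PtdInsP2/PtdInsP beyond the parent's.** Require parent-like mock levels to exclude leaky lines. A twofold cutoff is unvalidated, so adjust it to your scatter.
6. **Test doses and times.** Take the shortest adequate treatment, because roots can develop defects within 12 hours.
7. **Image PH(FAPP1) in another color.** Its loss from the plasma membrane supports substrate consumption, but cannot rank lines.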